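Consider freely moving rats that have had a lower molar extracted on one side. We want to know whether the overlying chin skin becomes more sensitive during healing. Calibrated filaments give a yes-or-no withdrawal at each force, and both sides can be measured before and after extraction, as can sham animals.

Most people would take paw filaments and subtract sides. But exposing the chin requires training rats to rear and eat continuously from your fingers, and thresholds then average roughly 16–32 g. Since a reading cannot exceed the strongest filament, a 15 g ceiling hides changes. Extend to 40 g and verify with baselines.

Next, the change in the uninjured-minus-injured gap equals the uninjured side's rise plus the injured side's fall. A rise alone therefore mimics hypersensitivity. Limited nerve injury evidence shows such rises, so compare each side separately with baseline and shams.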